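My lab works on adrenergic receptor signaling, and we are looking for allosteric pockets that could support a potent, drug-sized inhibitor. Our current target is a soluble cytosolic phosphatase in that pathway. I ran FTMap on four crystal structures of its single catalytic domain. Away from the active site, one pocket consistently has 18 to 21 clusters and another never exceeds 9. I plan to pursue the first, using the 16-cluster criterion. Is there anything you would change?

Go ahead as planned. That criterion misleads when the mapped protein is itself a GPCR, whose allosteric pockets can bind potent ligands at much lower counts and are better shortlisted by top-three rank. You mapped a soluble enzyme, the kind of protein for which 16 was established. Your first pocket clears it in every structure, while the second deserves low priority. Check as usual that the stronger pocket has nearby secondary hot spots and room for a drug-sized molecule, then screen it and test whether binding changes phosphatase activity.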